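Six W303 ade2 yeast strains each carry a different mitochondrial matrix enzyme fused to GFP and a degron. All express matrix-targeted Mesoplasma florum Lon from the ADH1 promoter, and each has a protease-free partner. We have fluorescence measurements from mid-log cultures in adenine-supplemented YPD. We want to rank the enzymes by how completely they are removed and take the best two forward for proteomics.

Start with what sets the signal. A protein made at rate s, diluted by growth at rate g and normally turned over at rate d settles at s/(g + d). If Lon adds a degradation rate k, with everything else equal, the fraction remaining is

R = (g + d)/(g + d + k).

A constitutive promoter suggests that k is constant. In ade2 yeast, however, degradation becomes detectable only when adenine runs low and growth slows, for unknown reasons. These cultures should therefore give R near 1 even for good substrates, and ranking them would mostly rank noise.

Measure again after adenine exhaustion. Inoculate fresh colonies into 5 mL of synthetic complete medium containing 2% glucose and 19 mg/L adenine. Shake in 50 mL tubes at 30°C and 180 rpm for 16–18 hours, without diluting back. Look for reddening, then image.

Estimate R as background-subtracted fluorescence divided by that of the protease-free partner harvested alongside. Include degron-free controls, since untagged mitochondrial GFP brightens during induction. Choose the two lowest ratios, and grow the proteomics samples to adenine exhaustion too.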